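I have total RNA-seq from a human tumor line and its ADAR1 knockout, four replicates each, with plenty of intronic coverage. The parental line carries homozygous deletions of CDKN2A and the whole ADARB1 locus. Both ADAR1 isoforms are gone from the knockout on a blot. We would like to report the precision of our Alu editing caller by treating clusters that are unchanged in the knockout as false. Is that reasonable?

Yes. That scoring goes wrong when cells retain ADAR2, which can keep editing intronic repeats after ADAR1 is lost. ADARB1 encodes ADAR2, however, and your parental line has no copy. Your knockout already lacks both enzymes, so use it as planned.

Find clusters in the pooled parental reads, joining regions of one mismatch type within 100 nucleotides and starting with a five-site minimum. Calculate E = G/(A+G) over the same reference adenosines in both lines, leaving out regions with thin coverage. Score a cluster as true when 1 − E(knockout)/E(parent) reaches 0.85 and as false when it barely changes. Anything between is ambiguous. Report precision as true/(true + false), with the ambiguous count alongside it. This figure does not cover isolated sites.

Laboratories disagree on how much editing outlasts ADAR1 loss in different cells, so include the routine background check. Call clusters directly in your knockout and compare editing-type transitions with C-to-T and G-to-A controls. You should see no excess, and you have no need to build another cell line.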